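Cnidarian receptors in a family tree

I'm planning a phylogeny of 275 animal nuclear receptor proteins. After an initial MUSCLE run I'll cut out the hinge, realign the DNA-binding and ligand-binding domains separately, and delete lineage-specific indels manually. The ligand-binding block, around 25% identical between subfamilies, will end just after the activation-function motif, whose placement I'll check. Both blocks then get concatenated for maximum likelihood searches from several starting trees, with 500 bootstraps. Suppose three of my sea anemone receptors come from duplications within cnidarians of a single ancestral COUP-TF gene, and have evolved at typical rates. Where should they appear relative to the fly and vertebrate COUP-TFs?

A gene tree records duplications and speciations in the order they occurred. Copies that arose after two lineages separated share a more recent ancestor with one another than with any gene in the other lineage, and maximum likelihood usually recovers this when rates are ordinary.

At 25% identity, some ligand-binding residues could be misaligned between subfamilies. To move your anemone genes, though, errors would have to affect their alignment with other COUP-TFs, which are much more similar and readily aligned. With the hinge and indels removed and the conserved DNA-binding domain included, the remaining errors should mainly affect deep relationships between subfamilies.

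Your three receptors should therefore form a cnidarian clade within the COUP-TF group, together with any corresponding genes from other cnidarians. That clade should be sister to the bilaterian clade containing fly Seven-up and the vertebrate COUP-TFs. The three are paralogues of one another and collectively co-orthologues of the fly and vertebrate genes, so none should pair specifically with COUP-TFI or COUP-TFII.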